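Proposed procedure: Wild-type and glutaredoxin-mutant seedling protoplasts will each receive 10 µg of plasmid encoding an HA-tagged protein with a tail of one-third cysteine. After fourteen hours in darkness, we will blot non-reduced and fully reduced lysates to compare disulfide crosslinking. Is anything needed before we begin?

Comments: This readout may need only a few of many available links. Wherever there is that much slack, substantial changes can go unnoticed. Yeast transport mutants, for instance, can deliver cargo to peroxisomes normally until their excess carrier protein is depleted.

Here, spare disulfides probably supply the slack. Both genotypes could appear entirely oligomeric without reductant and entirely monomeric after complete reduction, falsely suggesting that the mutation has no effect. Look for the difference under partial reduction.

1. Lyse with N-ethylmaleimide and no reductant.
2. Pilot 0, 1, 4, 10 and 30% β-mercaptoethanol, since the usually sufficient 4% may only partly dissociate this protein.
3. Heat matched aliquots at 98°C for ten minutes and load them in genotype pairs.
4. Choose a dose giving clear monomer and oligomer in wild type, and replicate the comparison there.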